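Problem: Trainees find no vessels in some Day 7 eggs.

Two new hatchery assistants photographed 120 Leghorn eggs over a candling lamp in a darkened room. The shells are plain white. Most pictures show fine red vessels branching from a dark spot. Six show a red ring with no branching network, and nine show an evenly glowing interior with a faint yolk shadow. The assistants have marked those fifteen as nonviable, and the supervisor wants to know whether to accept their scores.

Likely cause: These are ordinary early losses and clear eggs, and the assistants have read them correctly.

Missing vessels can mislead when a shell is pigmented or spotted, because the markings may conceal the circulation of a healthy embryo. Novices scoring such photographs are better served by the sharpness of the air-cell border. These shells are plain white, however, and fine vessels show in other eggs of the same age under the same lamp. Nothing is masking the contents, so the standard poultry rule applies.

Action: Accept the scores. Keep eggs with a branching red network in the incubator. Record the six with a ring and no network as early deaths. Record the nine evenly glowing eggs as clears, meaning that they were infertile or died too young to leave a visible trace.

Confirm each egg's number and appearance at the lamp as you remove it. If you need a fertility figure, open the clears and examine the germinal disc for development. Candle the remaining eggs again at transfer, as usual.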